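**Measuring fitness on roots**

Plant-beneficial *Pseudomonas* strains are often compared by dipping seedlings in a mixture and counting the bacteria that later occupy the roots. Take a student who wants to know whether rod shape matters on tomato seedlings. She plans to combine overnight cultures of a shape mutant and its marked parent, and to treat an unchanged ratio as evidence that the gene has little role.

Inoculate a second set of seedlings with exponentially growing cells. Mix the strains equally within each phase, match the viable doses, and divide each recovered mutant-to-parent ratio by its own input ratio. A clearly lower exponential index exposes a defect that overnight cultures conceal.

In infant mice, a *Vibrio cholerae* shape mutant can appear nearly normal from stationary phase yet lag about 50-fold from exponential phase. On roots, such masking is an untested possibility that costs little to exclude. The student should therefore plant both sets and require two indices near 1 before dismissing the gene.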